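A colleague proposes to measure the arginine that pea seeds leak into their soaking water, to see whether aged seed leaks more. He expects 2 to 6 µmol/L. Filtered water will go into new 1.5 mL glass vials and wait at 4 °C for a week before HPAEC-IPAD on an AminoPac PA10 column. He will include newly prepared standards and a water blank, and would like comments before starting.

Most analysts would subtract that water blank and move on. However, unwashed glass gives a peak overlapping arginine that increases from about 0.6 µmol/L to about 2.4 µmol/L during a refrigerated week. A new blank could leave nearly 2 µmol/L uncorrected, as much as his weakest sample contains.

He should use polypropylene throughout. If glass is essential, he should soak it for 12 hours in detergent, rinse it well with pure water and dry it at 80 °C. Fresh blanks then lose the peak, though there is no assurance yet for stored ones. He would need fresh and week-old water from both materials, run beside a low standard. Including unwashed vials would also show whether his brand is affected, since the effect is confirmed for just one.

Why does plain water appear to contain arginine? The glass surface produces a signal at the same early position as arginine, which this column hardly retains. Its origin could be production residue or the glass itself, and neither is proven.

The plan should go ahead with polypropylene vials.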